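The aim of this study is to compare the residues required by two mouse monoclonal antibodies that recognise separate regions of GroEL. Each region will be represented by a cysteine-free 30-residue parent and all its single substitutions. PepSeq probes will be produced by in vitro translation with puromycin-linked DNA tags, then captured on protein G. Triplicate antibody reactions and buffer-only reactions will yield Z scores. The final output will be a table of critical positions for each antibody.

Contact calls will rest on agreement among substitutions. A single lowered score is insufficient because enrichment also reflects probe quality, presentation and recovery. In particular, adding one cysteine can depress enrichment at any position under this protocol, for reasons that remain unresolved. Buffer normalisation does not remove this effect. Other flanking substitutions can produce large shifts with no consistent direction by amino acid.

For each antibody, we will verify that the parent scores well above a Z of 5. A position will qualify as critical if at least 12 of its 19 substitutions have a triplicate mean below 5.

Cysteine variants at five positions well outside each epitope will serve as controls and will be compared with serine, alanine and wild type. If cysteine is consistently lower or higher, it will be tabulated separately, and the 12 supporting substitutions must come from the remaining 18. Otherwise, it will be analysed normally. No correction factor will be imported.

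Any position at which only cysteine reduces the score will be omitted from the contact table.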